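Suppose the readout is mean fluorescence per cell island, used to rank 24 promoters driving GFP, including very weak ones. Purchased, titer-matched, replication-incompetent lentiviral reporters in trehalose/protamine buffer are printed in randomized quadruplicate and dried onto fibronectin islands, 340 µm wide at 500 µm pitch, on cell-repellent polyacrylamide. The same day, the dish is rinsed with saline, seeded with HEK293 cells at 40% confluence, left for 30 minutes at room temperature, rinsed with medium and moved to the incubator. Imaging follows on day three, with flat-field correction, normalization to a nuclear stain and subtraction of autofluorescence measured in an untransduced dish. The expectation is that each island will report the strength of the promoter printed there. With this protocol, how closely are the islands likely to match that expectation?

The design deals with several ordinary sources of error. Titer matching limits differences in dose, nuclear normalization accounts for cell number, and flat-field correction handles uneven illumination. The polyacrylamide should stop cells migrating between islands, and replication-incompetent vectors cannot spread from infected cells.

The printed particles, however, are not confined in the same way. They are dried in a soluble sugar and held only by adsorption. The saline rinse should remove much of the loose virus, but it also wets every spot in a shared liquid, and release can continue during seeding and after the final rinse. A lentiviral particle diffuses at a few square micrometers per second, so it can cross the 160 µm gap in about an hour, well within its infectious lifetime. Cells that pick up virus on one island and are dislodged onto another during rinsing offer a second route.

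Whether this matters depends on the range of promoter strengths. If 1% of an island's integrations came from a promoter a hundred times stronger than its own, its mean fluorescence would roughly double. The actual transfer is unmeasured, but a few bright cells could plainly dominate a very weak island. Randomized quadruplicates spread this added signal among promoters without removing it, and an untransduced dish contains no stray virus, so subtracting its autofluorescence leaves the error intact.

I would expect the strong promoters to rank reasonably well, while the weakest risk being inflated and ordered partly by their neighbors. Since those weak promoters are part of the aim, I would not accept the shared dish for the full ranking. The reporters should be transduced and imaged in separate wells, one promoter per well, with the same replication and normalization.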